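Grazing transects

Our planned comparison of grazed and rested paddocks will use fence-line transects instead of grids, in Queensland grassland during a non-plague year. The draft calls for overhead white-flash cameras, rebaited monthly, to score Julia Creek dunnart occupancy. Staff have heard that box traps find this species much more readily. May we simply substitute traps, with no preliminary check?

Plan on traps, but keep the check. Such cameras can confirm this dunnart around a tenth as often, even while recording other mammals well.

1. Alternate both devices on an occupied transect, because the comparison comes out differently among labs.
2. Match bait freshness, so that neither device is favoured.
3. Divide independent dunnart records by working trap-nights to get p, since bycatch cannot supply it.
4. Calculate 1 − (1 − p)^n for each transect's n trap-nights, because traps also miss residents.
5. Keep traps unless cameras match them more cheaply or beat them, and resurvey blank transects where that probability is low.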